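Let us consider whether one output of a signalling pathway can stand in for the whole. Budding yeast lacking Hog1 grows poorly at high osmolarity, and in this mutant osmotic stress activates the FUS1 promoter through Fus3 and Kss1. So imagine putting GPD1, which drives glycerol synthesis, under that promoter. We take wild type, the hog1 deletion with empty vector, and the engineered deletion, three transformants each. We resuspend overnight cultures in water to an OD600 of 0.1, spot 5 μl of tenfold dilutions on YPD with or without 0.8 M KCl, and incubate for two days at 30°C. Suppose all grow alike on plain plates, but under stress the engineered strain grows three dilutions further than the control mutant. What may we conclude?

Let's draw the route we have built. Without Hog1, osmotic stress spills into Fus3 and Kss1, which activate the FUS1 promoter. That now drives GPD1, so the cell can make more glycerol and recover water. The two deletion strains differ by this construct, and equal growth on plain plates argues against unequal loading or a general growth advantage. Three tenfold dilutions represent roughly a thousandfold difference in the inoculum needed for visible growth.

We should ask whether KCl is testing ion tolerance instead. At 0.8 M it adds roughly 1.5 osmoles per litre, a substantial osmotic load, while potassium is the cell's main cation and is much less toxic than sodium or lithium. To mislead us, potassium toxicity would have to dominate the mutant's defect, and a glycerol-synthesis enzyme would have to relieve it by some non-osmotic route. Both are unlikely. A sorbitol plate would extend the finding, but we don't need it to interpret this one.

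We might also ask whether basal expression from the extra GPD1 copy is enough. The FUS1 promoter has some resting activity, but we already know that stress induces it in this mutant, so induction probably contributes. Proving that the crosstalk is required would take a test such as removing Fus3 and Kss1. Either way, the rescue comes from supplying GPD1.

We may conclude that GPD1 expressed from this promoter is sufficient to restore substantial growth at high osmolarity without Hog1, most plausibly through glycerol accumulation. Inadequate glycerol production is thus a major part of the mutant's defect, and one output can stand in for much of the pathway under these conditions. How complete the rescue is depends on the comparison with the wild-type spots, and it does not show that Hog1's other functions are dispensable under other stresses.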